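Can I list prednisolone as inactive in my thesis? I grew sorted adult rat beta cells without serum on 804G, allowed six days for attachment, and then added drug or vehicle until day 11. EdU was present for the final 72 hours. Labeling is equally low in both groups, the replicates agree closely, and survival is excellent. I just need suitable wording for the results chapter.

Flat labeling can arise when a steroid reaches cells that have already stopped being responsive. In this culture system, that can happen by day 6 despite excellent survival. Write, "No increase followed a day 6 start; this is inconclusive because the cells may have lost responsiveness."

Repeat with dosing from day 1, or day 3 at the latest, renewing every three days through day 11. Early, sustained glucocorticoid exposure can recruit cells for two weeks. Evidence for this window is slim, so also compare early and late starts using equal durations and age-matched vehicles.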